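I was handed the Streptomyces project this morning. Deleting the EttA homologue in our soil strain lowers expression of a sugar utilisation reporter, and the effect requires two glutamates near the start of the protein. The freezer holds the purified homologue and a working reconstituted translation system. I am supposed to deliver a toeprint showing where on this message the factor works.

My first instinct is to look for a band that the factor removes. But that assumes the troubled ribosomes stay attached. With an early acidic pair they may fall off, and then matching lanes would tell me nothing.

I need to catch them there. For E. coli EttA, changing both catalytic Walker B glutamates to glutamine gives EQ2, which binds an empty E site and cannot hydrolyse ATP to depart. I will build the equivalent, keeping it repressed until induction because I expect growth arrest.

I also need a template with the message's two glutamates replaced by glutamines. Each template gets buffer, active factor or EQ2, initially at 5 µM, alongside ladders, ribosome-free controls and thiostrepton start markers. A start band with EQ2 should not worry me, since some ribosomes can still elongate. If it is the only band, I will use less.

I will believe an internal stop only if the matching neutralised lane lacks it, and place its P site 15–16 nucleotides upstream. Trapping needs validation for this homologue, so reporter point mutants go on my order too.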